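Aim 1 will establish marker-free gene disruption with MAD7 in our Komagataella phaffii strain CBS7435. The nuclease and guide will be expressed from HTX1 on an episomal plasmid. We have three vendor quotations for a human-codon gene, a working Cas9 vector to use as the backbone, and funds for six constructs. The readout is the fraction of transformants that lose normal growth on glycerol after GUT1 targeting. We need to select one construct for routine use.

The fraction of colonies that MAD7 edits in this yeast depends jointly on its nuclear localization signal and its exact coding sequence. The SV40 signal inherited from Cas9 vectors usually gives almost no mutants. The host's Set7 signal generally gives many more, but synonymous human-codon genes still differ about fourfold.

We will therefore treat each gene and signal pair as a separate candidate. Four constructs will carry Set7 in frame at the C terminus: three human versions and the developer's E. coli-optimized gene. If a validated human sequence is obtainable, an exact copy will replace one vendor version. The other two constructs will repeat two human versions with SV40 as references. Vendor reoptimization will be forbidden, and all six will share one guide and scaffold.

For each construct, we will record transformant yield against empty vector, score 60 random colonies on glycerol and sequence several. Human versions will not be pooled. We will adopt the best-editing pair with adequate yield. Because supporting evidence centers on one locus, we will remeasure editing at each new target.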